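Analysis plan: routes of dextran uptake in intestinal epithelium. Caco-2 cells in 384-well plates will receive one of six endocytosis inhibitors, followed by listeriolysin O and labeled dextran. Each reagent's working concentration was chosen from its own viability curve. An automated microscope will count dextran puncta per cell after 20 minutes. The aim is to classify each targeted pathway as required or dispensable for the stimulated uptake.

No inhibitor will be scored negative until its combination with toxin passes a membrane integrity check. Separate viability curves miss joint injury, which could obscure inhibition. Whether these pairs interact is unknown.

Vehicle, inhibitor, toxin and combined wells will be run across descending toxin concentrations, with propidium iodide-positive nuclei divided by total nuclei during uptake. A concentration qualifies when toxin increases puncta, permeabilization remains under approximately 5%, and the inhibitor contributes no additional damage. Failing pairs will be retested with less toxin. Inhibitors without any qualifying concentration will be reported as uninterpretable and replaced.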